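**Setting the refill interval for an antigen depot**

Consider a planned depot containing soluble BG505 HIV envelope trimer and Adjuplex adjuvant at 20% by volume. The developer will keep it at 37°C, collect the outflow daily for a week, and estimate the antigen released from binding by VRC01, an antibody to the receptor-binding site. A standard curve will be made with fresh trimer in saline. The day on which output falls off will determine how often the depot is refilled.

This calculation would mistake damaged antigen for an empty depot. At 37°C, 20% Adjuplex leaves BG505 with no detectable receptor-site or apex binding within three days, although the trimer lasts a week in warm saline. The signal would therefore vanish even with protein still flowing.

Stabilize the antigen before measuring release. Expose 0.5 mg/mL trimer to 5 mM glutaraldehyde for five minutes at room temperature and quench with 50 mM glycine, pH 7.5. Remove open trimers on a column of F105, an antibody that recognizes them, and repurify by size exclusion. The product is stable for a week at 37°C in Adjuplex or ISCOMATRIX. Changing to ISCOMATRIX adjuvant without cross-linking still loses about half the binding.

Next, hold treated and untreated trimer in closed tubes of saline and of the depot formulation at 37°C. At mixing and on days 1, 3 and 7, run native gels and measure VRC01, F105 and the apex antibody PGT145 by biolayer interferometry. Because cross-linking can lower binding, make the standard curve from treated trimer. Set the refill interval using the formulation whose band and binding persist in the tubes.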